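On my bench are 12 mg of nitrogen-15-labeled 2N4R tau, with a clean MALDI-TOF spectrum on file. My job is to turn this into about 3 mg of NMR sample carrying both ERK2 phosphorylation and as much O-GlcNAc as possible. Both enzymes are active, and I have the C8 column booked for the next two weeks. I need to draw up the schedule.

The column decides my order. Starting with ERK2 would improve glycosylation by less than half, and afterward C8 would no longer enrich the sugar-bearing molecules. So I will give unmodified tau three days with O-GlcNAc transferase, collect narrow C8 fractions, and rank them by mass gain over the labeled starting protein divided by 203 Da. The weak fractions get desalted, glycosylated again and rerun. Only the combined rich pools meet ERK2, which adds about as many phosphates with the sugar present. I should budget on keeping roughly a third of my protein.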